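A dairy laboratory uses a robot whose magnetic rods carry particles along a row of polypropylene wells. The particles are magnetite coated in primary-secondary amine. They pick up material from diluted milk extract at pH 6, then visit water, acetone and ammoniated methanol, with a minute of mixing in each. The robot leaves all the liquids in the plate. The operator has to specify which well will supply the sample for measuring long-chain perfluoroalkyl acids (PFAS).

The choice follows from a mass balance. Let the particles carry an amount M, and let w, a and b be the proportions of their current load released in water, acetone and base. The three wells then receive these amounts.

Water = Mw

Acetone = M(1 − w)a

Base = M(1 − w)(1 − a)b

Choosing the last well assumes that a is nearly zero, as on a weak anion-exchange cartridge. On these particles, retention appears to be partly hydrophobic, and acetone alone can release most long-chain PFAS within 30 seconds. Thus a is large, and even perfect elution with base recovers only the remainder. Moving the particles by robot does not alter this chemistry. Take the acetone well, and send its extract in polypropylene without PTFE liners.

It also follows that fat must be removed before loading. Extract 2 g of milk, containing labelled standards, with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. Centrifuge, hold the supernatant at −20 °C for an hour, and filter. Dilute 1 mL twentyfold with water and set pH 6, since the surface loses its positive charge near pH 8. Mix with 20 mg of particles for ten minutes, collect them, and sonicate for 30 seconds in 2 mL of acetone. Remove the particles, evaporate nearly to dryness under nitrogen, and redissolve in 200 µL of methanol.

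The evidence covers one laboratory's particles, and w and b remain unmeasured, so test the robot with blanks and spiked and unspiked milk. A standard added before extraction suffers the same losses as its analyte, making those losses cancel in their ratio. For this test, therefore, add labelled standards to each well after elution. Calculate each well's absolute recovery as 100 × (found − unspiked) / added, allowing for the aliquot.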